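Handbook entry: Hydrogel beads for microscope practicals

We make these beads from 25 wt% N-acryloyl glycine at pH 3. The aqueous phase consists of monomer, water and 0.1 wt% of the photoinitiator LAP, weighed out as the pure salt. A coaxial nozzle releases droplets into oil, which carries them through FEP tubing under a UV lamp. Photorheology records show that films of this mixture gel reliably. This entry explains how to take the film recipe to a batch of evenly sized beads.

Use the film recipe as it stands. A film loading causes trouble in droplets when the initiator comes blended with surfactant, as water-dispersible TPO does. That surfactant lowers interfacial tension and can turn dripping into jetting. Pure LAP dissolves without a surfactant carrier, so there is no reason to cut its loading on those grounds.

1. Prepare the aqueous phase with 0.1 wt% LAP and shield it from light. This loading already gels, and stray light could start the reaction in the syringe.

2. Keep the monomer at 25 wt%, near pH 3 and free of calcium. Dilution and higher pH slow gelation, while calcium encourages satellite droplets.

3. Allow at least ten film gel times under the lamp, beginning near 20 minutes. The margin is needed because light and oxygen conditions differ between tubing and a rheometer. Divide illuminated volume by total flow to find the exposure. For example, 1.2 mL at 3.6 mL/h gives 20 minutes.

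4. Start near 60 µL/h of aqueous phase and 3000 µL/h of oil, then adjust until drops detach at a regular pace. Suitable flows depend on the device, and excessive flow can produce a jet with any initiator.

5. Wait at least one residence time after the last adjustment before collecting, so that the sample reflects the final settings.

6. Measure about 100 beads in oil, since washing them into water changes their size. Aim for a standard deviation below 10% of the mean diameter. If the beads are small and uneven, reduce the flow. If they are fused, look for places where droplets meet before setting.

7. Confirm conversion by FTIR, because a round bead can still contain unreacted monomer. Debris or turbidity suggests that a longer exposure is needed.

Once size and conversion pass, record the settings and make the batch.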